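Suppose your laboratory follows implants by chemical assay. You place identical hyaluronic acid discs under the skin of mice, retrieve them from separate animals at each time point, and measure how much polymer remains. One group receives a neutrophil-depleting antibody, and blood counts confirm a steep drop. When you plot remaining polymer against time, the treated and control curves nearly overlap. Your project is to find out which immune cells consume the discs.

It is tempting to give another lineage the credit. However, implants keep recruiting the neutrophils that escape the antibody, and a few may make all the oxidant needed. Overlapping curves can therefore occur even when neutrophils do most of the work. Here is how to find out.

First, divide the remaining polymer by the mean amount in discs retrieved at an early baseline. Record the time to 50% and any initial plateau.

Second, count cells in spare discs, both early and near the control half-life. Include intracellular Ly6G staining, because the depleting antibody can mask the surface marker. The residual fraction is the depleted count divided by the control count, and even a few percent might suffice. Check every lineage you target, since clodronate can clear most blood monocytes while sparing implant macrophages.

Third, and most important, switch off the chemistry. Implant discs in gp91phox-deficient mice and in controls matched for sex and background. Phagocytes still arrive in the deficient animals, but cannot mount an oxidative burst. If breakdown depends on that burst, expect discs to remain long after control discs have gone.

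Fourth, remove the cells and let them come back. Irradiate mice, transplant stem cells, and retrieve discs while polymer content is steady and again as it starts falling. Ask whether loss begins when neutrophils appear.

Fifth, implant oxidized alginate, which degrades by hydrolysis. It should disappear equally in irradiated and healthy hosts, showing that irradiation does not simply preserve every implant.

If disabling the burst blocks degradation and neutrophil return accompanies its restart, report support for a key role of functional neutrophils. With only the antibody result, report unchanged degradation and an unresolved role.

The evidence behind this approach is narrow, and these interventions also affect macrophages. Establishing specificity would take neutrophil-restricted deletion or rescue with normal neutrophils. Materials cleared mainly by enzymes or hydrolysis need other functional tests.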